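Three neighbouring DNA markers in a hybrid yeast may all read as one parent's type, as though the other parent's copy had vanished. Yet the spores can still inherit both versions. Genotyping error is probably responsible, and with tens of thousands of markers, rare slips inflate the tally of losses.

In maize, sequencing reads with no counterpart in the reference genome get assigned to related repeats, where they resemble mutations. Deeper sequencing can make matters worse. In each case, a failure to match is taken for biological novelty.

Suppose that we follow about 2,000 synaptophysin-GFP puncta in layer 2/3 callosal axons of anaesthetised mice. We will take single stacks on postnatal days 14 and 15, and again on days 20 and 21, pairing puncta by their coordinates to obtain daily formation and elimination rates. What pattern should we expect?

Thousands of comparisons are being made, with every discrepancy accepted as real, so routine pairing failures will accumulate as events. Like the yeast allele, a punctum that has moved is declared lost while still present. Like the stray read, it is declared new where it lands. Expect both rates to exceed the truth, by an unknown amount. Because travel diminishes with age, the earlier pair will probably be inflated more, mimicking stabilisation.

Yeast geneticists can discard short runs, but discarding small puncta is no cure. In developing axons even large puncta move, and splitting and merging take only minutes. The paired stacks should therefore be used for net change in density, counted over an identical volume. Individual puncta should be followed only in movies, taken at both ages with two stacks a minute for up to 30 minutes.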